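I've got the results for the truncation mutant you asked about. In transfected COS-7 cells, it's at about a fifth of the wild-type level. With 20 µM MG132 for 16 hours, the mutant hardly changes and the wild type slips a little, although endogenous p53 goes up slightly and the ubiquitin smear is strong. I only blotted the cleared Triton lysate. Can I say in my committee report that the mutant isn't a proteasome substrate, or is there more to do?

Not yet. Truncated proteins often aggregate when the proteasome is blocked, so your rescued mutant may be in the discarded pellet. Sixteen hours of MG132 also suppresses translation and, in some cells, lowers transgene mRNA even from a constitutive promoter. Either could mask rescue and explain the wild-type dip. The smear shows that the drug worked, while p53 is a poor control in COS-7 because large T antigen already stabilizes it.

Repeat with 10 µM MG132 for 4 to 6 hours, blotting equal cell equivalents of Triton supernatant and pellet sonicated in 2% SDS. If there's still no rescue, try a cycloheximide chase with and without MG132, test 100 nM bafilomycin A1 for lysosomal turnover, and compare both constructs' mRNA levels with and without MG132. Use DNase and controls without reverse transcriptase, since plasmid also amplifies.

For now, write: "The mutant did not accumulate in the Triton-soluble fraction after prolonged MG132 treatment; proteasomal degradation has not been excluded."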